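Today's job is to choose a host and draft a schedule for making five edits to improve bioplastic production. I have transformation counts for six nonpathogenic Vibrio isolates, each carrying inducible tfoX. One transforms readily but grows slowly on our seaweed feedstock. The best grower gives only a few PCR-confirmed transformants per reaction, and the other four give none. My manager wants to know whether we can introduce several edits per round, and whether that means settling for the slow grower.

I cannot base the schedule on this ranking yet. TfoX bypasses chitin sensing, but uptake and integration also require QstR, whose supply often depends on quorum sensing and differs among isolates. My counts could understate the best grower's capacity a hundredfold or more. Its rare, real transformants make it my best prospect, and a plasmid swap will test that faster than a nuclease deletion.

1. I will put qstR behind tfoX in one inducible operon. TfoX stays, since QstR alone accomplishes very little.

2. Each isolate gets empty vector, tfoX or both genes, with the slow grower as my strong control. Every replicate receives 300 ng of donor with 3 kb arms matched to that isolate.

3. I will divide resistant colonies by viable cells and compare on a log scale. Blank plates get recorded as below one divided by the viable cells screened.

4. A large gain would suggest that QstR was limiting and could change my host choice. I expect little from the control, and the four negatives may well stay negative.

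5. If the best grower remains weak, I will check a LuxR-responsive fluorescent reporter in dense culture. Only a low signal would justify trying a luxO deletion, after which I must remeasure growth and polymer yield because many genes are affected.

6. For persistent failures, I will compare competence transcripts with and without inducer, since merely carrying the genes proves little. Broadly failed induction favors another host. Normal induction sends me to donor degradation by Dns.

7. Under the best condition, I will supply a marker plus an unselected edit and count the fraction of resistant colonies carrying both. That fraction sets the schedule, because good single-marker numbers do not establish multiplex performance.

Evidence for these rescues is thin, and neither has been ranked against dns deletion, so I will promise no gain before measuring ours.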